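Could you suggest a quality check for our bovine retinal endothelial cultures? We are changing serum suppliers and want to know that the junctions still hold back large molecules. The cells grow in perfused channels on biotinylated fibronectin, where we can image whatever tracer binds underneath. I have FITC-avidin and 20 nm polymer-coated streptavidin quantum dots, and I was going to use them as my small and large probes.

Make phycoerythrin-NeutrAvidin your large probe. A size comparison works only if both tracers take the same path, and those dots appear to go through cell bodies. They can read about four times higher than avidin in a healthy culture, so you might reject good serum.

For each protein, divide the slope of captured fluorescence by its luminal intensity, then compare the large-to-small ratio between sera. A rise suggests weaker junctional sieving. Dot behavior is uncertain in bovine cells, so if you include them, check whether they deposit along borders or diffusely.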